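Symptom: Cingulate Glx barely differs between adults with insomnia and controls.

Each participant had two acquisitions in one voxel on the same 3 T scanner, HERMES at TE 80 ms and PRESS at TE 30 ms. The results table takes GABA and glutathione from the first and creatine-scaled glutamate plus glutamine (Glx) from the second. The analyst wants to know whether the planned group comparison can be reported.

Diagnosis: A flat result deserves extra suspicion when Glx was fitted from HERMES. In adults, its sum spectrum tends to give a higher between-subject coefficient of variation (CV) than its GABA difference spectrum, despite using every transient without subtraction, and the values can follow linewidth. Neither estimate reliably orders people as short-TE PRESS does, even after rescaling. Labs differ on this, so anyone using those estimates should check them against paired PRESS data.

In this table, Glx already comes from PRESS at TE 30 ms, so that concern does not apply.

Action: Proceed with the planned comparison.

1. Inspect the fits and apply the prespecified quality criteria.
2. Calculate each group's CV as SD/mean, and check whether spectral quality differs between groups.
3. Regress Glx/creatine on group, linewidth and the planned covariates.
4. Report the group difference with its 95% confidence interval.

The interval shows how large an insomnia effect remains compatible with the data. There is no reason to refit Glx from the edited scan.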